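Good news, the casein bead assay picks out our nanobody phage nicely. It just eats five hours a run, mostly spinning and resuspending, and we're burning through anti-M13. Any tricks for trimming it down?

I'd move the assay onto magnetic beads in a 96-well plate, so each wash becomes a minute or two on a magnet. If you'd rather keep your current beads, use a low-binding filter plate with pores well below the bead diameter, typically 1.2 µm for beads of 3 µm or more. Keep the vacuum gentle and don't let them dry.

Coat and block a batch of beads ahead of time, since covalently coupled ones usually keep for weeks at 4 °C with preservative. Then try 30 to 45 minutes with phage while shaking, three washes in PBS with 0.05% Tween-20, 30 minutes with antibody and two final washes. That should take about two hours. If you use a secondary antibody, directly labelled anti-M13 removes a whole incubation and its washes.

You could also try adding anti-M13 (anti-pVIII, about 1 µg/mL) straight to the bead/phage mix and washing only afterwards. This saves spins and can make background lower and less titre-dependent, probably because free phage soak up excess antibody. It may also dim weak binders or not suit your beads, so check both ways, including irrelevant phage across your titre range.

To save antibody, stain in 25 to 50 µL and run a twofold dilution series down from your present concentration. Take the lowest that still separates a weak binder clearly from irrelevant phage. Going from 100 to 25 µL at half the concentration uses eight times less. For routine screening, run single wells and repeat only the hits.

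If you only need yes/no answers on many clones, a phage ELISA on casein-coated plates also eliminates bead spins, and HRP anti-M13 typically works at a dilution of several thousandfold. Whichever you choose, compare it once against the current protocol using a strong, a weak and a negative clone, as shorter incubations lose the weak ones first.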